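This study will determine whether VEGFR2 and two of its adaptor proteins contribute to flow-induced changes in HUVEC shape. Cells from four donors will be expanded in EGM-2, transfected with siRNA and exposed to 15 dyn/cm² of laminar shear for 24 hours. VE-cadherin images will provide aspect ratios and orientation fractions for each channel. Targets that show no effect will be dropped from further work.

Before dropping any target, we will test it in both M199 and EBM-2, matching donor, shear and 2% serum. Using only our culture medium's base could hide a requirement: VEGFR2 loss spares alignment and elongation in low-serum EBM-2, where shear nevertheless phosphorylates the receptor, but suppresses them in M199 regardless of supplements. Tie-2 depletion, effective in both, will be the positive control.

We will fit channel summaries as outcome ~ medium × knockdown + donor and report the interaction. Because supporting evidence is sparse, a pilot will supply effect sizes.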